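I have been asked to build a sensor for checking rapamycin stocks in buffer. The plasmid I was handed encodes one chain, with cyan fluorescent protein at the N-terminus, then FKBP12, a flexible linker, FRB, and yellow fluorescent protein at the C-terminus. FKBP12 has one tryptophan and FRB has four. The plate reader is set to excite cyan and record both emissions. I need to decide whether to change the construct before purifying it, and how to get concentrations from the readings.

The two labels are a donor and an acceptor, each with its chromophore buried inside a protein barrel. That makes this a FRET sensor, which reports changes in the distance and orientation between them.

I would worry about this layout if the signal came from an exposed dye being quenched by tryptophans and then released on binding. That quenching needs close contact, so I would start with a single N-terminal dye and put FRB directly after it. I would also avoid a second dye in the linker, since it might add quenching that rapamycin never relieves.

Here, the tryptophans of FRB and FKBP12 cannot touch either chromophore, so their counts give me no reason to swap the domains. Both labels are needed for energy transfer. I will keep the construct and calibrate it in the usual way.

1. I will purify the protein and check on a gel that it is full length, because fragments carrying only the donor would dilute the ratio change.
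2. I will choose one sensor concentration, as low as gives a reliable signal, to limit ligand depletion and bridging between separate chains.
3. I will prepare a rapamycin dilution series with equal solvent in every well, along with solvent-only controls and buffer blanks.
4. I will excite cyan, wait for steady readings, subtract the blank from each channel, and calculate R as yellow emission divided by cyan emission. I will check that the two channels move in opposite directions.
5. I will fit R = Rzero + (Rsat − Rzero)/(1 + (EC50/L)^h), where L is the rapamycin concentration and h is the slope, and confirm that the curve reaches a plateau.
6. I will dilute each stock into the steep part of that curve, read it under identical conditions, and multiply the interpolated concentration by the dilution factor.

The plasmid can go into expression as it is.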